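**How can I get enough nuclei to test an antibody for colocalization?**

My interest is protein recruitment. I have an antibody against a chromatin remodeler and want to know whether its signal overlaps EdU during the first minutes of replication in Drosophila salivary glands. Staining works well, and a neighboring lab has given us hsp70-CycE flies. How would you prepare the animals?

Most people would shock at 37 °C, but nuclei then begin replicating late and out of step, probably through unequal recovery from blocked transcription. Your overlap score would blend several stages.

Warm the larvae to 35 °C for 30 minutes instead, choosing ones just short of pupation so that natural replication has mostly finished. Allow 70–90 minutes at room temperature, then dissect, label briefly and fix. The evidence is qualitative and stocks may vary, so look for early EdU patterns across 60–100 minutes, beside unshocked controls, before spending antibody.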